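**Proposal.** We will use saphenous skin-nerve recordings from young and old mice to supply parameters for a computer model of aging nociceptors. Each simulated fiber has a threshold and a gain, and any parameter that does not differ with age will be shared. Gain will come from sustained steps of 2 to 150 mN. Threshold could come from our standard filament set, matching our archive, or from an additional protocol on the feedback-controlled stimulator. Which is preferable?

**Review.** Your rule for sharing parameters turns a failure to detect a difference into a statement that none exists. That is hazardous when the parameters are measured at different resolutions. The poorly resolved one gets frozen, and the other has to absorb whatever really changed.

Adjacent filaments commonly differ by 1.5- to 2.5-fold, so old and young fibers could have substantially different thresholds and the same median. If old fibers also fired less, the model would have to explain it through gain. It might fit the strong steps tolerably while predicting responses to weak forces that old fibers never make.

I favor the stimulator, because a tie between filament medians cannot justify confining the age effect to suprathreshold firing. Have it deliver a continuous ramp, and define threshold as the measured force at the first evoked spike. Describe this as probably more sensitive, since that has not been shown directly. Start from 0 to 100 mN over 10 seconds, adjust in pilots, and use one rate and tip at both ages. Keep the archived filament values out of the fit, as their contact areas and loading rates differ. Finally, rewrite the rule so that threshold is shared within a fiber class only when its confidence interval excludes a difference large enough to affect the model.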